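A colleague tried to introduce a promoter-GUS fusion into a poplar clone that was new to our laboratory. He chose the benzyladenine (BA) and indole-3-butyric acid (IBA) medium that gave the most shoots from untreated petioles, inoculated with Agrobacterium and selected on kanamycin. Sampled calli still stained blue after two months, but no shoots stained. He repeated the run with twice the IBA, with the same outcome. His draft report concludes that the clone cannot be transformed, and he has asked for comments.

The conclusion is premature. Provided the stain comes from plant cells, he has transformed tissue that is failing to regenerate. Performance on untreated petioles can greatly overstate recovery after infection and selection. Doubling IBA also leaves the main alternative untested, since another auxin may work where no dose of this one does.

He should repeat the medium screen on inoculated petioles under kanamycin, setting indole-3-acetic acid (IAA) beside IBA. Each should run from 0.1 to 0.5 mg/L in increments of 0.1, crossed with BA at 1.5, 2.0, 2.5 and 3.0 mg/L. Doubling can jump over the useful range. The original medium serves as a control, and every treatment must remain unchanged from preculture until shoots develop.

Detecting a 2% response takes about 150 petioles per treatment, divided among batches and four or more plates. Because staining kills tissue, he should test one leaf per shoot, rank media by independent positive shoots per inoculated petiole, and confirm plants molecularly.

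Support for IAA is limited to one grapevine cultivar, so this screen must establish what suits poplar.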